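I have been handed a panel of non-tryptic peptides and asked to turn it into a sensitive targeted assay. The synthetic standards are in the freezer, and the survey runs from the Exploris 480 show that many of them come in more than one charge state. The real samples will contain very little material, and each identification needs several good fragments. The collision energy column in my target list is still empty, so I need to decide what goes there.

Ordinarily I would enter 30 and shave it to 22 or so for higher charges, but that can still shatter the long fragments. When charge outnumbers Arg, Lys and His together, a proton is left free to assist cleavage. A short 3+ ion like that may peak in the mid-teens, perhaps ten units under its 2+ partner. That offset is too thinly supported to apply blindly.

Should I go higher to get five fragments? No, they can already be abundant at half the default, and leftover precursor is acceptable.

I'll measure those ions first and provisionally give the rest 26 to 30. I'll infuse mixtures without overlapping isolation windows and cover 4 to 42 in twos, with five randomized scans each. After dropping precursor-derived ions and fragments shorter than three residues, I'll average the scans and maximize absolute fifth-ranked intensity.

I want a decline on both sides. To claim clear improvement, I need at least 1.5 times the signal at 30 and a one-sided Welch's p below 0.05. Then I'll verify dominant charges by LC-MS and save reference spectra at my final settings.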